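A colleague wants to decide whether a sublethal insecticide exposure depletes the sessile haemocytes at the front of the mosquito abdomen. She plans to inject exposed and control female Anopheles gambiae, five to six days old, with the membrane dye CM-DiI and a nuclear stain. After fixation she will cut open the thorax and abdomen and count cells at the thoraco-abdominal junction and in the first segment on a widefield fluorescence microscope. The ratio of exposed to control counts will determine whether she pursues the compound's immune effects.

The plan needs one important change: she should count before she cuts. Dissection can leave fewer identifiable haemocytes in the first segment than were visible in the intact female, and thoracic cells can become harder to see. Enough remain to make the preparation look sound. Torn flight muscle can take up CM-DiI, and masking by this fluorescence is the leading explanation, with dislodged cells a possible alternative. She cannot assume that the shortfall will cancel in her ratio.

I recommend the following procedure.

1. Inject 0.15–0.20 µl of CM-DiI and 0.75 mM Hoechst 33342 in PBS through the thoracic anepisternal cleft. The right CM-DiI concentration is most likely 75 µM, made from a stock of about 1 mM.
2. Keep the live females at 27°C for 20 minutes.
3. Anaesthetise them on ice, inject 16% formaldehyde, and remove the head, legs and wings. Leave the thorax and abdomen closed.
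4. Place each female dorsal side up and examine the junction and first segment through the cuticle at 200–400×.
5. Count only cells that measure 9–18 µm across and carry both dyes.
6. Prepare exposed and control females in the same way. Some cells may escape view even in an intact body, so check visibility in each group if exposure could alter pigmentation or autofluorescence.

She can dissect once those counts are finished. If she extends the work to segments two to seven, the usual dissection applies. Before doing that on a large scale, she should count about 15 females intact, then dissect and recount the same individuals, looking for newly stained muscle and accepting dissection if the counts hold. Either preparation will do for segment eight.

The decision on the compound should rest on the ratio of intact counts.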